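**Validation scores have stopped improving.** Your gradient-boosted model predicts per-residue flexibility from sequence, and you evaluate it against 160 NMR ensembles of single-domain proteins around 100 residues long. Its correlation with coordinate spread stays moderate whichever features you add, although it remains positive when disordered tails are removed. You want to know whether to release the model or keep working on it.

**Diagnosis.** The score needs a lower and an upper reference. Zero is too generous a floor, since merely spotting loops yields a correlation even in ordered regions. One is an unrealistic target.

**Check the floor first.** Calculate RMSD in sliding ten-residue superpositions, averaging over each residue's windows. Turn PSIPRED output into coil = 3, strand = 2 and helix = 1. For each protein, find d = ρ(model) − ρ(three-level rule), using Spearman correlations with averaged ties. Apply a Wilcoxon signed-rank test and report median d beside the median correlations. Add a disorder predictor and DynaMine (1−S²) for context.

**Then check the headroom.** Evaluate CABSflex identically, using one deposited conformer each. For proteins this size, roughly 0.6 is very good and 0.7 is excellent, so record how often you attain each. Inspect strongly negative entries for disulfides or cofactors.

**Action.** Unless d is significantly positive, you have shown no advantage over secondary structure prediction and should keep working. If it is, a moderate score can justify release as a tool for ranking local ensemble variability.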